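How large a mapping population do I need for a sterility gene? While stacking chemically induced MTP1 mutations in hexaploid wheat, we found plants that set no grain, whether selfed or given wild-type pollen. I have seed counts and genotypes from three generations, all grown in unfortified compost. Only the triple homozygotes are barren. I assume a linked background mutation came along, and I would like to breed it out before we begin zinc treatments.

Hold off on mapping, because your compost is already a zinc treatment for those plants. Wheat with no functional MTP1 cannot retain surplus zinc in its nodes, and the resulting floral overload can abolish both male and female fertility. That fits your genotypes, and removing background mutations would not cure it.

See whether the sterility is reversible. Sow progeny from a parent with one working allele, allowing thirty or more seeds per triple homozygote needed. Genotype promptly, wash the roots until no compost remains, and transfer to a 50:50 sand and perlite mix alongside wild-type siblings. Feed three times a week to maturity, keeping all other nutrients adequate but ZnSO₄ at 0.005 µM. Don't substitute a lean soil. At half the zinc of compost you would still get no selfed grain and might wrongly rule zinc out.

If seed set matches the siblings, you have your stock and no reason to map. The rescue has had little testing across backgrounds, so if it fails, confirm that anther zinc actually fell before pursuing another gene.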